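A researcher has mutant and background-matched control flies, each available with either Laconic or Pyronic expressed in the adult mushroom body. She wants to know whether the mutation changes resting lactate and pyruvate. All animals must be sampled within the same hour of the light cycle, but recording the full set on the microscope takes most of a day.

The usual approach is to image each brain alive, which here spreads sampling across the day. It rests on the mistaken assumption that fixation must erase the sensors' differences.

**1. How can she keep to her sampling hour?**

She should dissect in PBS with short, equal delays, then fix in ice-cold 4% paraformaldehyde for a single duration between 30 and 45 minutes. After rinsing and identical mounting, the brains can be imaged later that day. Relative differences persist, possibly because fixation preserves sensor conformation.

**2. What should she calculate?**

She should excite the donor near 458 nm, remove background by linear unmixing, and obtain one YFP/CFP value per compartment per brain. With either sensor, a higher ratio means less metabolite. This gives the direction of a difference, without absolute concentrations.

**3. Suppose the genotypes look alike. Can she trust that?**

She needs a positive control, particularly as the procedure has little validation. Fresh Laconic brains bathed in 40 mM lactate and then fixed should have lower ratios than PBS-bathed brains. Without that shift, a null result is uninterpretable.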